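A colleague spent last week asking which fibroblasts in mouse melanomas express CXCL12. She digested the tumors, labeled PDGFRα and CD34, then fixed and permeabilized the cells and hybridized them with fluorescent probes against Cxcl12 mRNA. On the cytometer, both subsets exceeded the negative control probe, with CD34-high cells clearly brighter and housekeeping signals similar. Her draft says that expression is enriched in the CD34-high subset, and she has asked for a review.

Her reading is sound. Permeabilized cells can be mistaken for producers when an antibody detects a secreted protein, because chemokine picked up on the cell surface stains along with chemokine made inside. That situation calls for a separate stain of intact cells.

Here the probes detect mRNA, so any CXCL12 protein coating the fibroblasts contributes nothing to the signal. No surface aliquot is needed. She should subtract each subset's negative probe background, compare the subsets within each mouse, and report the enrichment as transcript expression, as she intended.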